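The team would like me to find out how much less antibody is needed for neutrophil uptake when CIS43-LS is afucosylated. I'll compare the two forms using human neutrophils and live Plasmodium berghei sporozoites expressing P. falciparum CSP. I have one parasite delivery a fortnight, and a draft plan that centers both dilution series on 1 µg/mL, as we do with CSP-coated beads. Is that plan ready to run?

The series needs to move much lower. Beads and parasites agree that afucosylation improves CIS43-LS, so beads serve for ranking. Their dose scale doesn't carry over, though. Potent antibodies like this give robust parasite uptake at 5 ng/mL, while bead uptake is nearly absent under 100 ng/mL.

I'll anchor on 5 ng/mL with a matched Fc-silent N297G control, leaving the antibody unwashed and spinning parasites and neutrophils together. A small run will come first, with beads and sporozoites handled alike at 0, 5, 100 and 1,000 ng/mL and viability monitored. If parasite uptake clearly exceeds the control at 5 ng/mL, both forms get a series from 125 to 0.04 ng/mL, with 1 µg/mL retained.

Am I certain that range will capture both midpoints? No. The starting dose is workable, but the midpoints and plateaus could lie on either side of it, and the range is only a first attempt. I'll treat that titration as range finding and save the following delivery for the adjusted comparison.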